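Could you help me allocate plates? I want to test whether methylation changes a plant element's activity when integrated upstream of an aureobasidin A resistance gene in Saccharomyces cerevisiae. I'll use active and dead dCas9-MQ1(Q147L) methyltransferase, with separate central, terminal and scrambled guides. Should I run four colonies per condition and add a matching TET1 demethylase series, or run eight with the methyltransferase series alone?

Most people would worry about dCas9 obstructing transcription, but your dead enzyme accounts for that.

Your choice turns on whether the host already provides what you're adding, since that would raise the baseline and conceal the effect. Agroinfiltrated leaves probably do this to some reporters, which is why TET1 can find a dependence there that a methyltransferase misses.

Such masking needs a resident DNA methylation system, and S. cerevisiae has none. Your element starts bare, leaving TET1 without a substrate. Take the second option, and compare growth with targeting and scrambled guides across eight colonies each, looking for a difference confined to active MQ1.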